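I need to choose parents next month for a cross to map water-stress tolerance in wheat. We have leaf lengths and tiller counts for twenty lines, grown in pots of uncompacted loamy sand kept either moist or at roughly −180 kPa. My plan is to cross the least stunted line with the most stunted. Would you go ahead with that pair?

Measure penetrometer resistance at both moisture levels before crossing anything. Uncompacted loamy sand can stiffen from around 0.3 to 1 MPa by −200 kPa, and 0.75 MPa restricts leaves and tillers in fully watered wheat. You could spend years mapping sensitivity to hard soil.

If your readings approach that, retest the candidates in wet sand columns at about 0.2 MPa and, under surface weights, 0.75 MPa. Compare stressed-to-control leaf lengths. If your pair separates as before, impedance is the likely, though unproven, cause, so choose parents by drying them in vermiculite, which barely hardens.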